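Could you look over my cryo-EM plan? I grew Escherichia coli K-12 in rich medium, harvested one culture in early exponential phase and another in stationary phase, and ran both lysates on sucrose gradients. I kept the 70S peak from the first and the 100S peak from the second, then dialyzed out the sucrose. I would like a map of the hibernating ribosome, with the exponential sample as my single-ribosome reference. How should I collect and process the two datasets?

Your reference is a reasonable one, and you can process it in the ordinary way.

A 70S fraction needs more suspicion in bacteria with long-form hibernation promoting factor (HPF). That protein is itself a dimer, so a ribosome carrying it has a spare binding domain that can probably capture a vacant ribosome after fractionation. Even exponential-phase material can then show abundant true dimers on the grid.

You are working with E. coli, which has no long HPF. It builds 100S particles with ribosome modulation factor and short HPF, mainly when growth slows. There is no reason to plan a search for dimers in your 70S data or to make a deletion strain as a control.

1. Freeze both samples in the same buffer, keeping the magnesium concentration suitable for intact ribosomes. Screen for thin ice and well-separated particles, and check that the 100S sample still contains pairs.
2. Collect both datasets with matching settings, then correct for motion and estimate the contrast transfer function.
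3. Pick the 70S dataset automatically. Remove ice and free subunits by 2D and 3D classification, and refine the intact ribosomes as your reference. Occasional touching particles are expected on a crowded grid.
4. Pick the 100S dataset separately, using a box large enough for a pair. Inspect the picks, because dimers have little central mass and are easily miscentered. Pick manually if necessary.
5. Classify those particles and keep the classes with a reproducible contact between the 30S subunits.
6. Refine with a soft mask on one ribosome or subunit, since movement between the partners blurs a whole-dimer map.
7. Align the two maps on the 50S subunit, filter them to the same resolution, and look for hibernation factor density on the 30S subunit.

Take your dimers from the stationary-phase peak and your reference from the exponential-phase peak, as you intended.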